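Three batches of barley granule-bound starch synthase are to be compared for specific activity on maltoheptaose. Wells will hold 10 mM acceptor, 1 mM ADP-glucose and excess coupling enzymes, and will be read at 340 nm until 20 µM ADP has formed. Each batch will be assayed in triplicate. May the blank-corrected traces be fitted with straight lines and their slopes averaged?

The product of this reaction is itself a substrate, and when such a product reacts faster than its precursor, a slope can blend two rates. This enzyme is about threefold more active on eight-unit chains than on maltoheptaose, and seems to extend them processively. An extended incubation could thus overstate activity on the seven-unit acceptor.

That requires longer chains to become an appreciable share of the pool. Forming 20 µM ADP converts at most 0.2% of the acceptor, so rebinding of released products contributes less than a percent of the signal. These are ordinary initial-rate conditions. Fit the steady linear portion of each trace, divide by the amount of protein, and report each batch's mean and standard deviation.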